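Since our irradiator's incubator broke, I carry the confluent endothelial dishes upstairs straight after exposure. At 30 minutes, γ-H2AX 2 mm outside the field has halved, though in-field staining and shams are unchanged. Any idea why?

My best bet is that carrying the dishes stirs the medium. Endothelial cells appear to relay the signal outwards, partly by releasing ATP into the still layer above them. Sloshing probably dilutes it and weakens the relay, even millimetres away. Direct damage doesn't need that signal and shams have none to lose, which fits both being unchanged. Cooling comes next, as it slows signalling, followed by the pH rising as CO2 escapes.

You can separate these in one session, with matched shams and fixation at 30 minutes:

1. Leave one set undisturbed beside the irradiator on a 37 °C block, in medium with 20 mM HEPES added well beforehand. This should restore the effect.
2. Treat another identically, but walk it upstairs and back in a prewarmed insulated box. A drop here points to mixing.
3. Carry a third as you do now. If only this set drops, it's temperature or pH, and a warm box with HEPES should solve it.

If mixing is responsible, keep the dishes on the block and fix them downstairs until the incubator is repaired. Add any drugs before exposure and keep the medium volume the same, as topping up also dilutes the signal.

If all three stay low, try a portable gassed chamber and add a 60 minute point to catch a delayed response. Avoid pooling the carried runs with your earlier data, as they probably underestimate the undisturbed response.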